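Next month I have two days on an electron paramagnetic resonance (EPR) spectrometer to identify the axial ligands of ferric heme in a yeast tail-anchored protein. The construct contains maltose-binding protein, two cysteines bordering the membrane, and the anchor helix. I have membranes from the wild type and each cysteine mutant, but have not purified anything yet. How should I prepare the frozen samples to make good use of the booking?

Most people would purify everything in dodecyl maltoside (DDM), concentrate it, and freeze it. However, EPR reports whatever coordination survives purification. If detergent has detached a cysteine, the wild type can retain heme and resemble its mutants. Bring wild type prepared in two detergents, with Triton X-100 as your starting choice.

First, prepare new Triton solution and protect it from warmth and light, as peroxides affect heme. Divide the membranes in 50 mM Tris, pH 7.4, and 150 mM NaCl. Treat one share with 1% Triton and the other with 2% DDM for an hour at 4°C, and clear both for 30 minutes at 40,000 × g.

Next, equilibrate and wash separate amylose columns with 0.1% Triton or 0.2% DDM, releasing the protein with 10 mM maltose. For DDM, use a fusion tag with enhanced amylose affinity. Quantify protein independently of absorbance at 280 nm.

Before freezing, take optical spectra with matched blanks. Two thiolates typically give bands around 370 and 450 nm, and a mere 450 nm shoulder may signal partial disruption. One band at 370–385 nm could be a single thiolate or unbound hemin, so check comigration by gel filtration. In a separate aliquot, imidazole should produce bands near 360 and 421 nm if a cysteine remains. Rescan after concentrating, because detergent can accumulate too.

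Then purify the mutants alongside wild type in whichever detergent maintains six-coordination. At the spectrometer, run both wild-type samples first under identical settings. Two-thiolate ferric heme should give a rhombic low-spin signal, while five-coordinate thiolate heme is generally high-spin. Compare the mutants afterward, and report both detergent conditions.

The precedent for this detergent sensitivity is slight, so your samples may agree. Even then, you will not have established ligation in the yeast membrane, and the mutants cannot tell you whether one chain supplies both cysteines.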